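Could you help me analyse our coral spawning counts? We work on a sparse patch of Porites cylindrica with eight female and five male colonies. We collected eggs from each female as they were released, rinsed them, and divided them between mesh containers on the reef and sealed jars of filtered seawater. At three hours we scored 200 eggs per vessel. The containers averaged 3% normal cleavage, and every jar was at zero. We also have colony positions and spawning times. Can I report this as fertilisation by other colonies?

Yes, you can. Low fertilisation is ambiguous in hermaphroditic corals that can self, because their eggs are collected along with their own sperm, and sealed controls can miss the resulting embryos. Your colonies are male or female. The egg donors supplied no sperm, so any fertilisation came from another colony, and you do not need larval genotypes to show it. The ordinary analysis will do.

1. For each vessel, divide the number of normally cleaving embryos by the number of eggs scored. Apply the same rule throughout for damaged eggs and fragments.

2. Check each female's jar. Here it reveals sperm picked up before deployment, contamination during handling, or division without sperm. Yours give no sign of any of these.

3. Subtract each jar's proportion from that of its matching container to estimate fertilisation during deployment. With all jars at zero, your mean stays at 3%.

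4. Treat the female as the replicate, because eggs in one container share a mother and a position. Show all eight values, and give the overall proportion with a 95% interval from a binomial model that allows extra variation among females.

5. Plot each value against distance to the nearest male that spawned at the same time. With eight females, keep this descriptive, and do not assume that the nearest male was the father.

6. Report the mesh size, deployment period, scoring time and number of males seen spawning. Containers hold eggs in place and can restrict water exchange, so freely drifting eggs may fare differently. If you later want to attribute the low rate to sperm shortage, give some eggs ample sperm at the next spawning to confirm that they are viable.

You can write that an average of 3% of enclosed eggs were fertilised by sperm from other colonies during this spawning.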